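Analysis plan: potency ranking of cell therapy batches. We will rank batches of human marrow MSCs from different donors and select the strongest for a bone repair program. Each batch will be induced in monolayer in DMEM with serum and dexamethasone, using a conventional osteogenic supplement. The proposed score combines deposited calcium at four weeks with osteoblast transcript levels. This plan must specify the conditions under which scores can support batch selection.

Scores must be obtained at comparable phosphate exposure. With conventional β-glycerophosphate, free phosphate resets at feeding and accumulates according to donor and differentiation stage. Since both mineral and markers vary with dose, rankings would partly reflect unequal exposure.

All batches will therefore receive 3 mM sodium phosphate at pH 7.4, which keeps the concentration fairly constant. Transcript analysis will include induced cultures without added phosphate. If unequal exposure contributes much of the marker variation between donors, that variation may narrow, but our acceptance limits will not assume this.

Calcium and phosphate will be measured colorimetrically in acid extracts of washed layers. Molar ratios well below 1.63 will be flagged regardless of staining. If these reflect precipitation, as is likely, calcium overstates potency, so flagged samples will undergo X-ray diffraction and be withheld from ranking.

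Because findings differ across laboratories, qualification will compare no supplement, 3 mM sodium phosphate, and 3 and 10 mM β-glycerophosphate in at least two donors and cell-free wells. We will rank batches only after confirming steady phosphate around feeds, bone-like day-28 ratios and no cell-free deposits.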